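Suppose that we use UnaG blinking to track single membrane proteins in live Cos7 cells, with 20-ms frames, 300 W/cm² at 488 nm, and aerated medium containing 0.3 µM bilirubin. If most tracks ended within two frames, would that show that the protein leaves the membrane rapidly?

Best answer: A track ends when either the molecule departs or its label goes dark. Wherever light and oxygen extinguish a label, apparent residence can be no longer than the label lasts.

In your medium, UnaG stays on for about 33 ms, so even a permanently anchored protein would seem to leave quickly.

Scavenge the oxygen. Despite depending on photo-oxidation, blinking continues, with events about five times longer and richer in photons. It also protects Cos7 cells from this light, probably by limiting reactive oxygen species.

Use phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8. Freshly add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin, and keep illumination within 15 minutes. Even then, infer departure only if tracks are shorter than those of a permanently anchored UnaG control.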